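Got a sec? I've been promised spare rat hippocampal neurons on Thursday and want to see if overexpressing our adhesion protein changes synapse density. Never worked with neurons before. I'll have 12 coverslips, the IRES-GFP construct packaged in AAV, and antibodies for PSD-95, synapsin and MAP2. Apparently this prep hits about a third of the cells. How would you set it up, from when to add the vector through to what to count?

I'd add the AAV around 7 days in vitro (DIV), fix at DIV 16 to 18, and count synapses on GFP-positive and GFP-negative dendrites. You'll need a matched GFP-only AAV on separate coverslips as the baseline for both. Untransduced neighbors contact overexpressing cells and may be affected too, so using them as the control could hide or even reverse an effect.

- Before Thursday, coat coverslips overnight with 0.1 mg/mL poly-D-lysine and rinse well.
- Assuming freshly dissociated cells, plate about 50,000 per well of a 24-well plate in Neurobasal with B-27 and GlutaMAX. Replace a third to half of the medium once or twice weekly, never letting them dry.
- Give five coverslips your construct and five the control, leaving two untreated to check toxicity and staining. Use the dose that gave a third positive.
- Fix in warm 4% PFA with 4% sucrose for 10 minutes, permeabilize in 0.1% Triton for 10, and block in 5% goat serum. Apply primaries overnight at 4°C.
- Put MAP2 in 405, PSD-95 in 568 and synapsin in 647, checking that the hosts differ. IRES-driven GFP is often dim, so add anti-GFP if you have a compatible one.
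- Take 63x confocal stacks of about ten green and ten GFP-negative pyramidal neurons per coverslip at fixed settings, choosing them without viewing the synaptic channels.

Working blind, count overlapping PSD-95 and synapsin puncta per 10 µm on two or three secondary dendrites per neuron, at similar distances from the soma. Record puncta size and intensity too. Compare construct and control coverslips, green with green and negative with negative. A change in the negatives suggests an effect on neighbors, though some may just be expressing faintly.

That assumes your protein acts postsynaptically. If it's presynaptic, count synapsin puncta with a PSD-95 partner along green, MAP2-negative axons instead. If you care most about initial synapse formation, infect at DIV 3 to 4, because AAV takes about a week to express well.

Average each group by coverslip and treat this as one biological replicate, aiming for three preps eventually. Fill the spare wells with sterile water, since evaporation is an easy way to lose neurons.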